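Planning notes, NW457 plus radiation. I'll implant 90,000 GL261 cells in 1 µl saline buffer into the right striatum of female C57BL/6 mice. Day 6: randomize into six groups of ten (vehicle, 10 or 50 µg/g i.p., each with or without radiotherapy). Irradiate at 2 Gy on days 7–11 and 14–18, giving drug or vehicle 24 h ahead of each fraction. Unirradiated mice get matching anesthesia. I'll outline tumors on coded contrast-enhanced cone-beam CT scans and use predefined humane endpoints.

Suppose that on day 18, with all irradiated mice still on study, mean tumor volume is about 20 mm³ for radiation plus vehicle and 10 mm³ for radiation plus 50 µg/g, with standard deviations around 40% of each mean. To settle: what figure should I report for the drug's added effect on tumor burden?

The obvious figure is a halving of tumor volume. Could uneven engraftment have produced it? Randomizing after implantation leaves only chance imbalance, and engraftment variation is already included in the observed scatter. With ten mice per group, the standard errors are about 2.5 and 1.3 mm³, so the 10 mm³ difference is roughly 3.5 times its standard error of 2.8 mm³. Chance allocation is very unlikely to explain that, and no irradiated mice have dropped out to skew the means.

The halving holds. I'll report that adding 50 µg/g NW457 reduced mean day-18 tumor volume by about 50% relative to radiation plus vehicle (rough 95% confidence interval 25–65%).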